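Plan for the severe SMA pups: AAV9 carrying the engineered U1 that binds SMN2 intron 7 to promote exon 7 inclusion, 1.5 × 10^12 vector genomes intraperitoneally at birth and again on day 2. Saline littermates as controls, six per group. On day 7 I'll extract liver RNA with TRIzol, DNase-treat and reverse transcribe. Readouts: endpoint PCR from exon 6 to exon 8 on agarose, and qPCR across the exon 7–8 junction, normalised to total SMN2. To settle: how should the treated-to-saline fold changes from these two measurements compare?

The denominator is the detail to check. Engineered U1 could raise total SMN2 RNA as well as change its splicing, which would inflate a qPCR fold change normalised to a housekeeping gene. Here the reference is total SMN2, so any change in abundance cancels. The junction qPCR measures full-length transcript as a share of the total, and the gel measures the same thing when scored as the included band divided by the sum of both bands.

The skipped product is 54 bp shorter, so it may amplify slightly better while binding less stain per molecule. With unsaturated PCR and length-corrected intensities, these are modest effects.

The two fold changes should therefore agree in direction and approximately in size. For illustration, inclusion rising from 10% to 30% on the gel should give about threefold by qPCR. Use percent inclusion for this comparison, since the included-to-skipped ratio would rise about 3.9-fold in that example. Expect the gel estimate to be somewhat noisier, because the full-length band in saline liver will be faint.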